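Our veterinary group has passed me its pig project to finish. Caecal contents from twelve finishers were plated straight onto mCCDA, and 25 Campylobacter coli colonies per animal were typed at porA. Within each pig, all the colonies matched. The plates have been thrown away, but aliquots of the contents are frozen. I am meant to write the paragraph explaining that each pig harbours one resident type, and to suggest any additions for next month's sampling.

I cannot write that yet. In chickens, matching picks can hide an equally abundant type growing on the same agar, and can all come from a minority type. That evidence is narrow and may not carry over to pigs, but these picks also represent only separable colonies. Another 25 would share that weakness.

The frozen aliquots let me check. I will bead beat them, dilute the DNA tenfold initially, and deeply sequence triplicate high-fidelity amplifications of the porA short variable region. Blanks and a known C. coli mixture will test contamination and primer bias. After filtering artefacts from the exact variants and equalising depth, I will estimate abundance from the reads. For an unpicked type at frequency p, a tiny (1 − p)^25 would make bad luck implausible.

Next month I will also sequence whole-plate sweeps, confluent areas included, to see what grows without being picked.

Meanwhile, my paragraph will say that one type was detected among 25 colonies per pig, and that other abundant types remain possible.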